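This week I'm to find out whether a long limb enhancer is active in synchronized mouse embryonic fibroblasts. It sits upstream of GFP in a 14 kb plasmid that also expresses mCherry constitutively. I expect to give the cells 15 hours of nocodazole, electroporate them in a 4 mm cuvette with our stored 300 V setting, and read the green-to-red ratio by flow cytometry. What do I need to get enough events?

I need survivors, and the stored setting may not leave many. After overnight nocodazole, a large plasmid at 300 V kills most cells of a line like ours, while over eight in ten survive 250 V following a 15-hour treatment.

Labs disagree on this, so I'll check. Equal live portions of one treated culture, floaters included, will get 250 V, 300 V or no pulse, with the same clean DNA. A day later I'll assess survival against the unpulsed portion and count live mCherry-positive cells. I'll use 250 V if it gives more, and otherwise 300 V.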